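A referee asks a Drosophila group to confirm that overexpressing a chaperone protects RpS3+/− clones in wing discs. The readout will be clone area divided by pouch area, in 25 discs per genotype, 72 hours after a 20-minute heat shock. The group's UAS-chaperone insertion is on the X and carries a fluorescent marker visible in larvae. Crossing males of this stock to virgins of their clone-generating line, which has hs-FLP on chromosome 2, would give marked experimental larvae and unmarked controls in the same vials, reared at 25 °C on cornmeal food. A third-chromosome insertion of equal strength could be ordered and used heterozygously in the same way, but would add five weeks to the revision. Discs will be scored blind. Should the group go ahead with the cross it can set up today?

The heat shock could mislead you in either direction: too little gives few clones, while too much gives merged patches that shelter their interior cells from competition. Twenty minutes is an ordinary choice, though, and siblings in one vial get the same shock. The interval also has two sides, since an early dissection precedes much elimination and a very late one may leave little in either group. At 72 hours there has been time for competition, and empty control discs would still contrast with a real rescue. Neither setting worries me, and blind scoring covers the outlining.

Sharing vials looks like a further strength, because it matches food, crowding and temperature. But follow the X through this cross. The fathers give it to every daughter and to no son, so all your marked larvae will be female and all your unmarked controls male. The comparison would be chaperone females against control males.

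Does dividing by pouch area rescue that? It corrects for female discs being larger, but the ratio still depends on how fast the clones grow and die relative to their neighbours. The sexes differ in growth, insulin signalling and developmental timing, so there is a real risk that they differ in clone loss too. I can't say that they will, or in which direction, but neither blinding nor more discs could separate that from protection, and the referee could see the problem from the genotypes alone.

The third-chromosome insertion would segregate independently of sex, but you needn't pay five weeks for that. What you lack is females without the transgene, and a second cross supplies them. That sacrifices the shared vial, but variation between vials can be averaged over replicates, whereas sex in the present design cannot.

So set up the cross today, but don't use the brothers as controls. Alongside it, cross the same virgins to males of the insertion's background stock, or your closest match, and compare daughters with daughters, 25 discs each. Draw them from several vials per cross, at matched density and heat shocked together. I am certain of the confound, and fairly confident that this comparison will answer the referee.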